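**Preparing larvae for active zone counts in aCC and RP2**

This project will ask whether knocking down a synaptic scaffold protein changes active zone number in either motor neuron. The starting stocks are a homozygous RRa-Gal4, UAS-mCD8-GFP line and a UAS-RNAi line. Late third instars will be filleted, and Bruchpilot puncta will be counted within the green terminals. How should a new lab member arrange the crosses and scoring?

Use a plain outcross for aCC, and two copies of the whole driver-GFP chromosome to see RP2. At this stage, one copy labels essentially only aCC, so the outcross may barely target RP2.

1. **Compare dosages in our stock.** Grow one-copy and two-copy larvae in parallel, stain for GFP and HRP, and count RP2-positive hemisegments with unchanged settings. Results differ between labs.
2. **Choose the labeling genotype.** Use homozygotes if RP2 appears mainly in them. Labeling with one copy means our outcross is not aCC-only. If both show aCC alone, homozygosity won't suffice.
3. **Score aCC on muscle 1.** Use driver × w1118 controls, because they match driver and reporter dosage.
4. **Stain for the scaffold in RP2 in the final genotype.** Unchanged puncta mean little without knockdown, and a GFP-negative cell may still have weak or earlier RNAi expression.
5. **If the scaffold persists, try two driver copies first, then stain again.** The added copy might improve only the labeling.
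6. **Count RP2 puncta once depletion is confirmed,** against controls of the same dosage.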